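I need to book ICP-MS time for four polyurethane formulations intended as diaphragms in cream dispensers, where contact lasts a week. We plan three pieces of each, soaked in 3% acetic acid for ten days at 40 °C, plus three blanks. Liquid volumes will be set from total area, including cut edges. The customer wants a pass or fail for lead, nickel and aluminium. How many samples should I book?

Cutting exposes extra surface, but the edges are already counted in the area.

The arithmetic gives fifteen, provided that one liquid can set the ceiling for three elements in four materials. That is a large assumption. Severity belongs to the pairing of a solvent with what it has to dissolve, and replicating a mild pairing only gives a precise underestimate.

Here, three acid extracts could agree beautifully on almost no lead, and I'd pass a diaphragm for cream without having challenged it with the dairy simulant, 50% ethanol. Elastomers can release over a hundred times more lead into that than into acid, and much more nickel too, enough to turn a comfortable pass into a failure. Aluminium usually goes the other way, so neither liquid can serve alone.

The booking should therefore be for thirty samples, plus calibration: twelve extracts and three blanks in each liquid, all incubated for ten days at 40 °C, with pieces at 2 mL per cm². I'll allow preparation time to add the ruthenium internal standard, dilute tenfold with 3.5% nitric acid, drive off ethanol by sonicating at 70 °C for 90 minutes, and restore the volume. Each liquid gets its own quantification limits, and each element's verdict will rest on whichever liquid gives more.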